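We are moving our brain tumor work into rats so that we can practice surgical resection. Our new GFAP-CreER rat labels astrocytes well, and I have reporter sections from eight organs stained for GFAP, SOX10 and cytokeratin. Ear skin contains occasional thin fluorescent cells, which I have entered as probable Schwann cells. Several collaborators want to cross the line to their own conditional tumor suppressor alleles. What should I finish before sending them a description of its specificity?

Find out whether any of those thin cells line vessels. Shape cannot reliably separate Schwann cells from endothelium, and your panel has no endothelial marker.

In mice, GFAP-CreER can recombine in a little of the skin endothelium. That causes no vascular lesions with Pten and Trp53 deleted, yet can bring angiosarcoma close to full penetrance once Ptpn12 is deleted too. This rests on one mouse line and may not apply to rats, so look directly.

Prepare induced and uninduced reporter rats using your collaborators' intended regimen. Add CD31 to all tissues, prioritizing head, paw and perianal skin and including mediastinum. Pick out vessels with the reporter channel hidden, then reveal it. Confirm candidates in confocal stacks with nuclear ERG, and identify lymphatics with PROX1.

Give collaborators the labeled fraction of endothelium per site, counted across several rats. For zero among N cells, quote a 95% upper bound of 3/N, about 0.1% for 3,000. If you find labeling, recommend checks for dark skin lesions in every new cross.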